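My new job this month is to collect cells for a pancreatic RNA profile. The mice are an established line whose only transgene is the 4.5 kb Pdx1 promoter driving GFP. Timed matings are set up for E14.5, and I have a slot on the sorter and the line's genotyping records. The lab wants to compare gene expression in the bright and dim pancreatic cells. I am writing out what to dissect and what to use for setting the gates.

This promoter gives me a moment's pause, because when it drives FGF10, its weak early activity in lung can become lasting, apparently through preservation of the expressing progenitors. That would call for sampling each lung lobe. But the effect depends on a cargo that maintains cells, and ours is only GFP, which stays inside them and supplies no growth signal. I can follow the ordinary procedure. I will dissect and dissociate the pancreases, set the negative gate with nontransgenic littermate pancreas, and sort live bright and dim cells for RNA.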